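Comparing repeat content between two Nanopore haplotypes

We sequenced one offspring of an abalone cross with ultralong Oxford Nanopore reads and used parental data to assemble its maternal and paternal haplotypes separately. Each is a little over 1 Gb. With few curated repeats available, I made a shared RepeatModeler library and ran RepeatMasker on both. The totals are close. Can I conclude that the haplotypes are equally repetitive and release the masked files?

Not yet, because both totals share a blind spot. Nanopore reads can carry long satellite arrays into an assembly, where a library aimed at dispersed elements and RepeatMasker's short-unit search may miss most of them. Your haplotypes could differ in exactly that sequence.

For each haplotype, make a copy with interspersed hits turned into Ns, and give it to Tandem Repeats Finder with `2 7 7 80 10 50 500 -d -h -l 10`. If raising the period limit from 500 to 2000 finds appreciably more on one chromosome, use 2000 for both haplotypes.

Pool the tandem and RepeatMasker hits as zero-based BED, sort them, and run `bedtools merge` so that each base counts once. Divide the covered length by that haplotype's length, and show the tandem addition separately. Release the original sequences softmasked with those merged intervals.

There is little basis for predicting the gain in abalone, so let these runs settle it. Before comparing LINE or LTR shares, annotate both with HiTE too and report ranges. Agreement on interspersed totals does not guarantee agreement on classes.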